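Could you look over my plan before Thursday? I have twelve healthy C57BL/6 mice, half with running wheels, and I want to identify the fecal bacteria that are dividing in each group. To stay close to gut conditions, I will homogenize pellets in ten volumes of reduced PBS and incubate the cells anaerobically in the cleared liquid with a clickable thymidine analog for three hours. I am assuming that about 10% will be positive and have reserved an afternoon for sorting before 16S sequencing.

Cells become positive only by copying DNA during the incubation, and diluted fecal supernatant probably cannot sustain that. Expect almost no signal, however long you sort. Mix the supernatant 1:1 with reduced BHI containing hemin, which should label about as well as pure broth. Then give 20 µM EdU anaerobically for three hours at 37°C. Support for this ratio comes from one laboratory, so pilot it beside pure-broth and clicked no-EdU controls, and replace your 10% with the measured, background-subtracted fraction. Report the outcome as replication potential in that medium.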